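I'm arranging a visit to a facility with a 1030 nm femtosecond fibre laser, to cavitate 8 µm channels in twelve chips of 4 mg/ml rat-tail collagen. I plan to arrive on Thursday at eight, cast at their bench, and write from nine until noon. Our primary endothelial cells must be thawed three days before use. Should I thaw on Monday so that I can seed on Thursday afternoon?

Your thaw date rests on an earlier assumption, that cavities blown into a just-solidified material will still be there hours later. While gas fills a cavity, the walls have help. When it goes, a network that has had little time to mature may close in, probably for want of crosslinks.

Your first gels will have barely set by nine. With 800 nm writing, channels in this collagen at that stage shut as the bubbles collapse. Your laser differs, so I can't be certain, but it also works by making bubbles and I would expect the same trouble. You could end up with cells ready, no channels, and an unfair opinion of the instrument.

Let the collagen age for about 24 hours between setting and writing. At 800 nm that gives stable, perfusable channels of your width, and no shorter wait has been established. Cast on Wednesday morning, or ask the facility to, and keep the chips hydrated.

Before committing the cells, book a short pilot. Write identical channels in fresh, day-old and two-day-old gels, finding the cavitation dose on their laser at your working depth. Allow up to two hours for the gas to clear, then check by confocal reflectance and with 0.5 µm beads. If the day-old gels reliably pass beads, thaw on Monday, cast on Wednesday, and write, check and seed on Thursday.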